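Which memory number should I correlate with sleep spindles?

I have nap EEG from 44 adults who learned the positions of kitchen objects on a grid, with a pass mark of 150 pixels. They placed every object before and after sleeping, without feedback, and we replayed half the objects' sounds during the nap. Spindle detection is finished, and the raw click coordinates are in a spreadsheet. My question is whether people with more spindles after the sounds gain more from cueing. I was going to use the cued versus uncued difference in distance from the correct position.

Build the benefit score from how far objects moved between each person's two tests. Your correlation depends on that choice.

With a 150-pixel pass mark, people go to sleep remembering positions that are somewhat off, and those are presumably what the sounds reactivate. Imagine two memories that each slip 30 pixels. One begins on target and gains 30 pixels of error. The other begins 100 pixels away, slips sideways, and gains about 4. Equal forgetting gets very unequal scores even after baseline correction, which could blur a real relationship with spindles.

First, discard probable pre-nap guesses, for example errors beyond the person's mean plus two standard deviations. Balance the surviving cued and uncued objects on pre-nap error.

Second, give each object two scores. Drift is sqrt((x_post − x_pre)² + (y_post − y_pre)²), and error is sqrt((x_post − x_true)² + (y_post − y_true)²). Commit to drift as primary before looking at any correlation.

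Third, ignoring condition, see whether average drift is less than average error for most sleepers. If not, pre-nap misses may be largely response noise, and error is the safer basis.

Fourth, define each person's benefit as mean uncued drift minus mean cued drift, and test it against zero. A positive benefit means that cued memories held steadier.

Fifth, examine guessing. Model post-nap clicks as a mixture of a two-dimensional Gaussian and a uniform density of 1/screen area, centering first on pre-nap placements and then on true positions. Pool people if necessary. Label clicks as remembered when the Gaussian is more probable, and compare those rates across conditions.

Finally, correlate benefit with your spindle measure, and show the error-based correlation beside it, since steadiness does not guarantee correctness. It is not firmly established that drift is more sensitive. To claim that it tracks spindles better, test the difference between the two correlations.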